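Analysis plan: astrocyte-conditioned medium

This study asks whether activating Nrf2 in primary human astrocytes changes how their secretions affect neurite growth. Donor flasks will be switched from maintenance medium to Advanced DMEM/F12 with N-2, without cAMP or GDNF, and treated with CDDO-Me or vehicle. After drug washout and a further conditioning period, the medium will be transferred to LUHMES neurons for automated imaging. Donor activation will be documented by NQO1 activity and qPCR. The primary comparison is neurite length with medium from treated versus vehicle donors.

The donor astrocytes will be sitting in Advanced DMEM/F12 when they receive the drug. That medium can raise their Nrf2 activity without neurons, cAMP or GDNF, potentially leaving no room for a Keap1-directed activator. We could end up comparing two equally activated donor groups and wrongly concluding that Nrf2 is irrelevant to neurites. Additional flasks would not separate them, so the following work will precede sample size calculation.

First, astrocytes at donor density will be held in maintenance medium, the proposed medium or Neurobasal/B-27 for the planned duration. Each condition will receive vehicle or 10 nM CDDO-Me for about 30 hours. Lysate dilutions will establish that high NQO1 readings are linear.

Second, we will report the baseline shift, B = test-medium vehicle / maintenance vehicle, and the induction, F = treated / same-medium vehicle. A fixed ceiling predicts a test-medium F of approximately maintenance F / B. Thus, a baseline shift as large as the usual drug effect would leave about 1-fold induction, which we will treat as suspected saturation.

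Third, because NQO1 has other regulators, we will attribute a shift to Nrf2 only if Nrf2 siRNA removes it and non-targeting siRNA does not.

Fourth, saturation will trigger replacement of the basal medium. We will not begin by omitting supplements, as no responsible ingredient is known. Neurobasal/B-27 has priority, although its limited support applies to a formulation with 20 mM added KCl. Standard DMEM/F12 with N-2 is the reserve, with drug responsiveness still uncertain. Acceptance requires B near 1 and preserved F. These expectations rest on enzyme activity, so we will calculate both ratios separately for transcripts.

Finally, a pilot of the complete transfer will confirm donor induction and normal differentiation of recipient neurons in the accepted medium. Its effect and variance will determine the number of independent preparations.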